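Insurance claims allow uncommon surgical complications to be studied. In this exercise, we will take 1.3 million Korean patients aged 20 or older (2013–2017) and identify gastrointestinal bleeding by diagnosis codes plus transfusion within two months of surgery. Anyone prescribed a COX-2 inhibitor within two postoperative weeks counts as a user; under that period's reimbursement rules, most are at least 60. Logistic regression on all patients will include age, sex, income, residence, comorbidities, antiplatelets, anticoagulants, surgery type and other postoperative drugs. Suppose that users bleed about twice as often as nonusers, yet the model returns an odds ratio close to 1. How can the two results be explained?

I start with what is being counted: a bleeding code together with a transfusion. That responds to drug injury, but also to age, anticoagulation, frailty and major surgery, all of which make bleeding or transfusion more likely. Reimbursement rules concentrate COX-2 inhibitors in older people, who carry more of those risks.

What would I see if the drugs did nothing? As a rough illustration, suppose people over 60 bleed four times as often as younger people, and make up 85% of users but 25% of nonusers. The groups' average risks would be 3.55 and 1.75 times the younger rate. That is a twofold difference from age alone, and adjustment would return it to 1.

Does pooling all ages distort the adjusted figure too? Age is already in the model, so serious distortion would need a badly specified age term or almost no comparable nonusers. Most users being over 60 does not mean that most people over 60 are users, and 1.3 million patients should supply plenty of older nonusers. Also, leftover age confounding would tend to push the odds ratio upward, so it is a poor explanation for harm disappearing.

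Could something hide real harm? Patients who bleed immediately after surgery may never be prescribed the drug, and so count as nonusers. That could pull the estimate down, and starting follow-up at day 14 would check it. But it affects the crude comparison as well, so it does not readily explain the gap between the two results.

I read that gap as confounding, chiefly by age, along with comorbidity and surgery type. Users really do bleed twice as often, but about as often as otherwise similar nonusers, which fits these drugs' relative sparing of gastric and platelet COX-1. The adjusted result shows no evident independent association, within its confidence interval, and applies mainly to the older patients who received them.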